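Dear colleague,

A digit flashes, a mask covers it, and the observer sees nothing yet answers correctly. Masks hide some digits better than others, and a sorting rule that puts those digits together scores higher, probably because a blank impression suggests the answer. The experimenter may then announce that the brain handles that rule better.

Food scientists meet something similar. Calcium can thicken a pea protein suspension until it traps air. Setting it with heat enlarges the bubbles, while pressure shrinks them. The heated gel can then squash more easily, probably because of its holes, and its protein network takes the blame. In both cases, the conditions differ in a side property that leaks into the measurement.

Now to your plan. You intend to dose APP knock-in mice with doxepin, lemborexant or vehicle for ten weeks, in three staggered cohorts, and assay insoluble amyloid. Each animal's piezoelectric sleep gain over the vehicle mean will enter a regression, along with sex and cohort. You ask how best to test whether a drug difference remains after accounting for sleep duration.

Adjusting for a measurement only works if it means the same thing in every group. Your piezo total stands where accuracy and hardness stood, and your counterpart of visibility or bubbles is probably calm wakefulness, which can look like sleep to the sensor. The evidence is slim, but the overcount is greater under doxepin. Your model could see doxepin's supposed sleep buying little benefit, and assign lemborexant a special action that it doesn't need.

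Equal piezo gains don't establish equal duration, whether you equate them by dose or by regression. Subtracting vehicle won't help, because the error depends on the drug. Before the first cohort, record EEG/EMG and piezo together in a subset under each treatment, at your doses and dosing time. For each treatment and light phase, calculate bias as piezo minus EEG sleep. The true gain is the piezo gain minus (drug bias − vehicle bias). Then compare the drugs directly on EEG total and NREM sleep, and keep duration among your explanations until the confidence interval excludes a substantial mismatch.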